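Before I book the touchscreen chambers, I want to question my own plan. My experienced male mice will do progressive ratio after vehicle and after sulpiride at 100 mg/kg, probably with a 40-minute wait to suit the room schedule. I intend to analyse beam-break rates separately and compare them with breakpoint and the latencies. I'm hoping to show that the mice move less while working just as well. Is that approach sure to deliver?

Activity and trained performance are separate measurements, and the first can fall with no detectable change in the second. That makes my comparison worth doing, but it doesn't guarantee the pattern I want.

At 100 mg/kg intraperitoneally with a 20-minute wait, beam rates go down by about 30% at both ends while breakpoint and latencies show no clear change. At 50 mg/kg with a 40-minute wait, breakpoint and front activity both go down, with no clear change at the rear. Delay is a likely reason, though unproven, since the dose differs too. So I shouldn't let the room schedule pick my timing. Running both waits side by side at one dose will settle whether it matters.

Here is what I need to do.

First, I'll give each mouse 100 mg/kg at both delays, with a matching vehicle session for each, in counterbalanced order. Before starting, I'll write down how large a change in each task measure I would consider meaningful.

Second, I'll collect beam breaks while the mice work, 6 cm from the screen and 3 cm from the reward magazine, and divide by session time.

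Third, at each delay I'll compute every animal's (drug − vehicle)/vehicle × 100 for the two rates, breakpoint, collection latency and post-reinforcement pause. Slower mice should give negative values for rates and, if the latencies respond, positive values for those.

Fourth, I'll compare the mean changes with confidence intervals, across measures and between delays. "Working just as well" is the demanding half of my claim. It needs task intervals that exclude my meaningful change, and a drop in activity can't supply that.

If activity falls alone, I'll write that it fell with no detected task change at that dose and delay. If breakpoint falls too, I'll report both effects. I'm booking enough sessions for both waits.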